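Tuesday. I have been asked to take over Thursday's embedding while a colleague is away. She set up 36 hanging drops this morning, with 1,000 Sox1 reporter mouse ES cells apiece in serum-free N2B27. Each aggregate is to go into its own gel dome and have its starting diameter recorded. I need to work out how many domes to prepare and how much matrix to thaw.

My first thought was 36 domes, but that borrows from drops containing serum and LIF. With N2B27 I should expect several unevenly sized aggregates in a drop, so I could need severalfold more matrix. The same medium gives single aggregates in round-bottomed wells, but these cells are hanging from a lid.

The evidence is too thin to supply a multiplier. I will thaw spare aliquots, photograph ten drops before Thursday's harvest, and prepare 36 × mean count per drop × expected recovery fraction domes. Small aggregates get measured too.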